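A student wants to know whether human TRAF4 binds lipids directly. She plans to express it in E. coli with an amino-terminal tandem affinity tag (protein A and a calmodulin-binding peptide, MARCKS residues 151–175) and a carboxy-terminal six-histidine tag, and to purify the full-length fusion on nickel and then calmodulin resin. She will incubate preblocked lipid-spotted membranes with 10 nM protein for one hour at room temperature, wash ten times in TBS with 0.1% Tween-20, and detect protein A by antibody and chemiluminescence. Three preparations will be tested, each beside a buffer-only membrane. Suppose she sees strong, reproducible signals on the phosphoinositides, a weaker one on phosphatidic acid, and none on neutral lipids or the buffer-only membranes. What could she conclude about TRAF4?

Let's draw what actually lands on the membrane: protein A, the MARCKS peptide, TRAF4 and six histidines. The antibody reports that whole fusion, whichever part is holding on. The buffer-only membrane tells us that the detection reagents don't bind the spots, but it contains none of the tags.

So could a tag account for the signal? Protein A and six histidines are weak candidates at 10 nM in TBS. MARCKS residues 151–175 are another matter, because this is the protein's effector domain, with thirteen basic residues and five phenylalanines in 25 positions. Besides binding calmodulin, it is a well-established binder of acidic membranes. Its positive charges gather phosphoinositides, and its aromatic side chains insert among the lipids.

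Now we size that up. The peptide would need to bind at nanomolar concentrations and physiological salt, and it does bind membranes containing PIP2 with roughly that strength. A dense lipid spot is a favourable surface, and TRAF4 trimerization would bring three copies together, so we can't count on ten washes to remove it. We would expect the tag alone to favour phosphoinositides, bind phosphatidic acid less strongly and ignore neutral lipids, which is exactly her pattern. All three preparations carry it, so their agreement doesn't help.

We can therefore conclude only that the fusion binds acidic lipids. TRAF4 might bind them too, but this experiment cannot show it, because the tag would probably give these signals anyway. She should remove the MARCKS segment and repeat with, for example, histidine-tagged TRAF4 and an anti-histidine or anti-TRAF4 antibody, running the original tags without TRAF4 alongside. If binding persists without the peptide, ideally also in liposome flotation, she can attribute it to TRAF4.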